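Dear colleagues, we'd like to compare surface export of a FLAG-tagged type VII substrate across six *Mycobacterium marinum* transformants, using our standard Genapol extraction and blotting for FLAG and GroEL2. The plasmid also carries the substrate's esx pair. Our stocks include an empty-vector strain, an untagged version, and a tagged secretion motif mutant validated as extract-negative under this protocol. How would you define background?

Thanks for the details. Lysis is the usual worry with detergent, but your cytosolic GroEL2 marker will reveal it.

The less obvious question is whether a barely altered protein can serve as zero. Small disabling changes often leave some function, which raises the baseline. A motif mutant can disappear from the medium yet give a roughly normal Genapol band, so that subtracting it erases the real signal.

For that to happen, though, the mutant must remain extractable. Yours has already been established as negative for this very protein and procedure, so there is no such remainder to subtract.

Please send the motif mutant with your six transformants. We'll extract them together, load equal cell equivalents, and use its lane as background.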